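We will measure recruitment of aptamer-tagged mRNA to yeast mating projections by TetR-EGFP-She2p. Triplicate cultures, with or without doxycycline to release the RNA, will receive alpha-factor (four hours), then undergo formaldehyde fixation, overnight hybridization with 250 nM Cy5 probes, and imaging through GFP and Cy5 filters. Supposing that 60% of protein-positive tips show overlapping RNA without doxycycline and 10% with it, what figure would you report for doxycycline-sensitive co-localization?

EGFP absorbs near 490 nm and emits near 510 nm, while Cy5 absorbs near 650 nm and emits near 670 nm. Leakage between channels could mimic overlap, but standard filters separate these widely spaced spectra very well. Moreover, every scored tip contains EGFP in both conditions, so leakage from it would not disappear when doxycycline releases the RNA. Cy5 contributes essentially nothing through a GFP filter.

I would report doxycycline-sensitive co-localization of 50 percentage points, from 60% of protein-positive tips without drug to 10% with it. That is a sixfold fall, meaning that about 83% of the overlap is drug-sensitive. Give both raw percentages and the variation across the three cultures.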